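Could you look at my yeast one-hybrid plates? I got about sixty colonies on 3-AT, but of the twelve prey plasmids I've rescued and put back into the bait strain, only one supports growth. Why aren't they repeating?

Most likely, many of the original colonies were background, which is common in one-hybrid screens. I can't see the plates here, but I'd consider these causes in order:

1. The bait's leaky HIS3 expression let colonies through, especially if plating was dense or they appeared late. Titrate 3-AT against the bait carrying empty prey vector at screening density, and use the lowest concentration that stops growth.

2. You rescued a passenger. Yeast can carry several library plasmids, while each E. coli colony usually gives you just one. PCR the inserts from the original yeast, and if there are multiple bands, check five or six bacterial colonies and retest each distinct plasmid.

3. The yeast acquired a mutation or reporter amplification. If an original isolate still resists 3-AT after losing its prey plasmid, discard it.

4. The retest was harsher than the screen. Recover transformants with selection for the plasmid alone, then spot dilutions at and below the screening concentration.

Start by restreaking all sixty on fresh 3-AT beside the empty vector control and your one repeater. PCR and sequence inserts from those that grow well, prioritizing transcription factors and genes found more than once. Rescreen at the titrated concentration only if nothing convincing survives.

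Your repeater may well be real, so sequence it and test it against a mutated or unrelated bait.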